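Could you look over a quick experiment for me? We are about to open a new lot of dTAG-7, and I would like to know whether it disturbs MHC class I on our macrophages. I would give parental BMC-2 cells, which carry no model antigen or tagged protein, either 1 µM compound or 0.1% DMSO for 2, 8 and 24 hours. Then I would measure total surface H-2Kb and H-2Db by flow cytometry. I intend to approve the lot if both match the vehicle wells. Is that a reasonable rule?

Yes, use that rule. Requiring flat H-2Kb is a mistake when the cells contain a degradable antigen whose epitope H-2Kb presents. In BMC-2 cells of that kind, dTAG-7 raises total H-2Kb as part of a specific response, so the total has to be reported as a result. But the rise requires the antigen, and your parental cells have none. Neither allotype changes when they are treated, which makes both of them proper negative readouts for your purpose.

Plate replicate wells at equal density and keep the DMSO concentration the same throughout. At each of your three times, harvest treated and vehicle wells together, stain separately for H-2Kb and H-2Db, and acquire live single cells with fixed instrument settings. For each allotype, divide the treated median fluorescence by the matching vehicle value.

If either total rises reproducibly beyond your normal well-to-well variation, hold the lot and look for a broader effect of the preparation. If both ratios stay near one, approve it.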